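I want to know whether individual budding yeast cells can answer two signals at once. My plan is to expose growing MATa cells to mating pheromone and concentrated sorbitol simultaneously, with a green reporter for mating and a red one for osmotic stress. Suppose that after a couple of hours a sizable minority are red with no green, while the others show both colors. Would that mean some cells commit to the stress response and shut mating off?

I couldn't conclude that, because those cells might be dead. When 1 M sorbitol and 10 µM alpha factor go in together, about a third of cells die within two hours. Death can also create a false signal in a red fluorescent protein assay, so it could supply both halves of my pattern.

I'll start from 0.75 M KCl and 10 µM alpha factor, added together to log-phase cells, which cuts death about fivefold. Why it does is unresolved. It changes the chemistry and raises the osmotic strength from roughly 1.1 to 1.4 Osm, so I should copy the whole recipe before adjusting anything.

Some cells will still die, and my strain may have its own rate. I'll stain samples with 0.01% (w/v) methylene blue before treatment, at two hours and at my endpoint, and divide blue cells by total cells. The samples that matter most are those receiving both stimuli.

Next I need to remove dead cells from the single-cell analysis without consulting either reporter. I can stain after the last fluorescence image and revisit the same fields. Discarding everything that lacks green would be wrong, since osmotic stress delays mating reporter induction in living cells too.

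For the red channel, I'll give a reporter-free strain the same treatment and image it unstained at the same settings. Any new red signal there is an artifact.

If death is high and I need its source, I'll set up no osmolyte, 1 M sorbitol and osmotically matched KCl at about 0.6 M, each with and without pheromone. Excess death confined to sorbitol plus pheromone would support an osmolyte-specific interaction. Similar death with one stimulus alone would point to that stimulus, and equally high death in both combinations would argue against anything peculiar to sorbitol.

I'll call a cell stress-only just when it is alive and its red signal exceeds what the reporter-free cells show.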